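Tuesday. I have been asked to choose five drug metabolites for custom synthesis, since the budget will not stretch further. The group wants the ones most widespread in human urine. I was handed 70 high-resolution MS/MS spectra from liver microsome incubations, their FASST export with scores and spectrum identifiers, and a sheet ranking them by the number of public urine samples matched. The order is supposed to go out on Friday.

I cannot spend money on this ranking yet. Its scores came from simplified spectra, so a leader might owe its place to matches that collapse when the missing peaks return. Checking a few by eye would leave the counts wrong.

I will retrieve all the original scans, shelve unavailable ones, and recompute each cosine as Σ(aᵢbᵢ)/√(Σa² × Σb²), scaling intensities alike. One-to-one pairs within 0.02 Da supply the numerator, and every peak supplies the denominator. Only hits above 0.7 with at least three shared ions get counted. Then I will rerank and choose five.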